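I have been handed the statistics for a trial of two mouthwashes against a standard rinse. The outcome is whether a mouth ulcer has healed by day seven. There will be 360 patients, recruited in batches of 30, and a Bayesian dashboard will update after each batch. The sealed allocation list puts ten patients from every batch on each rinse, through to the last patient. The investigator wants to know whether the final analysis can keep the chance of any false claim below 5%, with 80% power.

Three arms, batches and Bayesian updates make me ask what those updates can change. If they were used to drop arms by expected loss, I would expect extra false positives even with the total fixed. The likely reason is that an arm can stop recruiting on a lucky estimate and still be selected at the end. I would then have to enlarge the first stage before tuning any stopping threshold.

Here, though, the list runs to the last patient. Each rinse gets 120 patients whatever the dashboard shows, so no early estimate gets frozen. This is a single-stage trial, and I can check it in the ordinary way.

First, I will agree with the investigator on the expected healing rate with the standard rinse, the margin a mouthwash must beat it by, and the true improvement we want to detect.

Second, I will write down the final rule. Each arm gets a Beta(1 + healed, 1 + unhealed) posterior. I will draw repeatedly from all three and record whether neither mouthwash, only the first, only the second or both beat control by the margin. The most frequent answer is the decision.

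Third, I will simulate 5,000 trials with 120 patients per arm, all at the control rate. The fraction naming any mouthwash is the familywise error. Repeating this with the hoped-for improvement, and counting correct selections, gives power.

Fourth, if either target is missed, I will revise the size or, within clinical reason, the margin.

Finally, I will confirm the chosen design with fresh random numbers. With 5,000 runs, the standard error near 5% is about 0.3 percentage points, so a borderline answer needs more runs.

If it passes, I can approve the design. The batches can stay as they are.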